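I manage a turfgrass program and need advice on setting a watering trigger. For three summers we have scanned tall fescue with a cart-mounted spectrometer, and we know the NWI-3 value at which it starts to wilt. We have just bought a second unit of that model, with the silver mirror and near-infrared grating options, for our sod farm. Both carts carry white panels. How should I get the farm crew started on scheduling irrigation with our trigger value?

Each NWI-3 value comes from dividing turf signal by panel signal at 880 and 970 nm. That removes overall sensitivity, but leaves stray light and residual dark signal, which may matter at 970 nm, where silicon detectors are weak. Your two carts could therefore score identical grass differently, making the farm water consistently early or late. There is too little evidence to predict which, so tie the new cart to the old one first.

1. Aim both at the same patches and record simultaneously, from freshly watered turf to turf past your trigger. Share one panel, and keep height, field of view and smoothing equal. Everything else depends on these pairs.
2. Subtract new from old for each patch, and chart the result against the average of the two.
3. If the gap is steady, add its mean to every farm reading. If it trends, obtain a slope and intercept by Deming regression.
4. On another day, confirm that corrected gaps on different patches scatter around zero.
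5. Have the crew apply the trigger only to converted values, with a margin for calibration uncertainty.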